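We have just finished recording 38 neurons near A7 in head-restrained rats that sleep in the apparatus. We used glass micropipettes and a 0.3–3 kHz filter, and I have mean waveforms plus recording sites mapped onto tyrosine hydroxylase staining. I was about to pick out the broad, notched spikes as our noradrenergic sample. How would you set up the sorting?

Drop both requirements. Many likely noradrenergic cells have no notch, and ordinary spikes can be broad throughout. Look instead for a disproportionately delayed trough.

Point each main peak upward. Starting at spike onset, time the return through baseline (D2) and the next trough (D3), then divide D3 by D2 to remove overall stretching. Expect ordinary cells around 1.5 and candidates beyond roughly 1.7. That cutoff is provisional, so confirm that your ratios show a gap before splitting them. Call candidates putatively noradrenergic only where their sites fall among stained neurons.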